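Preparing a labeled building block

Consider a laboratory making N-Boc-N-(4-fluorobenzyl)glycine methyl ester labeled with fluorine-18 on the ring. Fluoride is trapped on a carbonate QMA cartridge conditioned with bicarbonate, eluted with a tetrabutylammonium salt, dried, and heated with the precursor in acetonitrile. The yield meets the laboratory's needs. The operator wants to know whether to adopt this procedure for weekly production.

Most chemists would keep the working procedure and confirm identity and radiochemical purity by ordinary HPLC, and that is correct here. Trouble arises when an N-Boc methyl ester has a hydrogen on a stereogenic alpha carbon. Hot, basic fluoride can then racemize it, even with tosylate elution, and N-trityl with a tert-butyl ester becomes the preferred protection. Glycine, however, has two alpha hydrogens, and this derivative has no stereocenter anywhere. There is no configuration to lose, so production can proceed with the existing precursor and cartridge preparation.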